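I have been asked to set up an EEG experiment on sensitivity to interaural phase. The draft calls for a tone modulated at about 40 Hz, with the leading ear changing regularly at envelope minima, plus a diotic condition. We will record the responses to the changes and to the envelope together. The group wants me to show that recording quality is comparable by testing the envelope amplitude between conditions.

Regular switches at envelope minima make the modulation rate an integer multiple of the switch rate. One harmonic of the switching response will therefore share my envelope bin, however long I record. A small harmonic H at relative phase φ shifts the amplitude by about H cos φ, so equally good recordings could differ. Isolated phase changes would suggest suppression, but here I should anticipate a slight rise.

My main change will be to modulate near 80 Hz, where the harmonics have mostly died away. I will also interleave controls with equally large diotic jumps and average complex spectra over epochs of whole switching cycles.

Overlap has not been confirmed as the cause of the rise, and our setup may behave differently, so I need to view the harmonic series in both conditions. Are the peaks one switch rate either side of the envelope frequency comparable to the condition difference? If so, I will use diotic trials for envelope encoding, and nonharmonic noise and rejection rates for quality. Unknown phase rules out simple subtraction.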